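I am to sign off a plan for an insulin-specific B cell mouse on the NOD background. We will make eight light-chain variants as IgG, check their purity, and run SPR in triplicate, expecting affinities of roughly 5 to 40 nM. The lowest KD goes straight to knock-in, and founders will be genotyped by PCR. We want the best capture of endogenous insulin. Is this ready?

I notice that we commit to a winner without ever testing it in its working form. Replicates make a substitute measurement more precise, but cannot show that a narrow advantage carries over to another context.

For us, that context is the B cell membrane, where similar anti-insulin clones can finish in a different order than they do as IgG. The finding is unexplained and may be uncommon, but we could breed the poorer receptor for a year.

I'll amend the plan, since SPR can misrank close candidates as receptors. All the nanomolar clones will go into B cells as membrane immunoglobulin, beside a nonbinder. At matched Fab staining, we'll titrate mouse insulin from 0.1 nM to saturation and measure dissociation against excess competitor. We'll rank on physiological occupancy and half-life, then transfer the leading cells into NOD hosts and stain for bound insulin about a week later, before ordering the knock-in.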